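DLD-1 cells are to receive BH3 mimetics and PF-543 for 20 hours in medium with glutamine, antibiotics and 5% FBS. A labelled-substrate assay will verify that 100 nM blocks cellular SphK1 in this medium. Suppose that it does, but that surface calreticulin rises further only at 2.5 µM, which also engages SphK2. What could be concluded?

Serum proteins might be suspected of soaking up the drug, but verified inhibition rules that out. The remaining difficulty is that the blocked enzyme's product is also available from outside. An unplanned supply makes any deliberate change in supply look trivial. Thus bacteria fed a protein digest that already delivers iron show little benefit from an added iron carrier.

Here serum delivers sphingosine-1-phosphate, which probably covers for the inhibited SphK1. That enzyme would be underrated, and SphK2 declared necessary without good reason.

The result therefore assigns neither isoform. The test should be run from the outset in 5% delipidated FBS, where 100 nM PF-543 can suffice. Rinse the cells 24 hours after plating, titrate the inhibitor in both sera, and divide each signal by that for a submaximal stimulus alone in the same medium. Favour SphK2 or an off-target action only if the micromolar requirement survives lipid removal with SphK1 still inhibited.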